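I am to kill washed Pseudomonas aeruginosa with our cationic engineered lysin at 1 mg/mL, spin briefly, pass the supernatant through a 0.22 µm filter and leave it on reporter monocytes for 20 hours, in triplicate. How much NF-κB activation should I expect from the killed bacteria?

Part of this sample gets thrown away before I measure it. Whenever cleanup sorts by a property that varies within the target, what remains can misrepresent the whole. An HIV envelope protein captured with a shape-sensitive antibody looks more fully sugar-coated than the population it came from, possibly because poorly coated copies misfold and escape capture.

My membrane sorts by size, and lysin may clump the inflammatory debris. So I expect a low reading, which I could mistake for quiet killing. Filtration can take a roughly sixfold response down to baseline, though that is known for only one lysin and strain.

I'll assay unfiltered supernatant instead. To confirm sterility, I'll neutralize residual lysin, plate 100 µL and require no colonies after a night at 37°C. A matched filtrate will serve only to show what the membrane removes.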